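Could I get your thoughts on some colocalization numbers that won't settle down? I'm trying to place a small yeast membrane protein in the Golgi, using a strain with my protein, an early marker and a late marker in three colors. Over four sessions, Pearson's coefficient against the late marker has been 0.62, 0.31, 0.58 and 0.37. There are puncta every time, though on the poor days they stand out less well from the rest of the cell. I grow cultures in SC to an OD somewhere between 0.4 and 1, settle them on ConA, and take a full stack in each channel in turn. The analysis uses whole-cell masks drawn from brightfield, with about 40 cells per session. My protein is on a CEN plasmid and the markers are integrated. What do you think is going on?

My best bet is that the diffuse background is changing between sessions, and Pearson's is reporting that. Over a whole-cell mask, it responds to haze and noise as well as overlap, so the same puncta can give 0.6 or 0.3.

The likeliest source is the state of the cells. Your OD range and time on ConA allow quite different nutrient conditions, and peripheral late markers such as Sec7 are sensitive to glucose depletion. Grow overnight in log phase, harvest at OD 0.4 to 0.6, mount in fresh glucose medium and image within 20 minutes. Next is expression, since CEN copy number varies and excess membrane protein spills into the ER or vacuole. Maintain selection for now, and integrate the construct under its own promoter when you can.

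Your acquisition also needs changing. Cisternae move within seconds and mature over a minute or two, so consecutive stacks lose real overlap. Switch channels at each plane, or take a few central planes, with fixed exposures and laser powers.

You can probably separate these using the existing images. Compare puncta-to-cytoplasm contrast in each channel across sessions. If the markers also fade on poor days, suspect the cultures or the imaging, which a bead slide will help distinguish. If only your protein changes, plot each cell's coefficient against its brightness, and look for nuclear rings or vacuolar signal. Lower scores in brighter cells point to overexpression. Spots displaced in random directions indicate movement, while a uniform shift indicates misregistration. If your protein or the late marker carries mTagBFP2, also look for a cell outline on the poor days. That tag can add intermittent plasma membrane signal, which would lower Pearson's and which you can test by swapping colors.

For the actual assignment, segment the puncta and report the fraction of your protein's spots overlapping each marker, treating sessions as replicates. Use early versus late marker overlap as your built-in baseline, and rotate one channel within each cell to estimate chance. If it remains ambiguous, follow single cisternae every two seconds or so. A protein peaking between the two markers is probably medial and will never correlate strongly with either.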